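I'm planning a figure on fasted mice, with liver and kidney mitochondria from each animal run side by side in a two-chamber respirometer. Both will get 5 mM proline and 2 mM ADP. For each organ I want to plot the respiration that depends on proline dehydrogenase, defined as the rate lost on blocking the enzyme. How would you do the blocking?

Your definition makes each bar depend on two things: how much the enzyme contributes, and how thoroughly you stop it. Whenever a blocker performs unevenly across samples, subtraction turns that unevenness into apparent biology. A compound that worked poorly in kidney would shrink that bar, and you would report that fasted mice use the enzyme mainly in liver.

One of the obvious candidates has exactly this defect. S-5-oxo, at 10 mM, inhibits proline respiration in mouse liver mitochondria while leaving the kidney rate about where it was. The reason hasn't been established. Tetrahydro-2-furoic acid (THFA) inhibits both, so respiration that survives S-5-oxo can't be labelled independent of the enzyme.

Use THFA at 2, 5 and 10 mM, with identical proline in both chambers, and plot the whole dose response. Then check the block in each organ at those doses. Incubate 0.25 mg mitochondria with 10 µg alamethicin, 1 µM cytochrome c and 10 mM proline in 50 mM phosphate, pH 7.4, for 30 minutes at 25 °C. Stop with trichloroacetic acid, develop with 2-aminobenzaldehyde, and read at 440 nm against a proline-free blank. Expect 10 mM THFA to remove most of the activity in both.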